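A yeast cell glowing red but not green seems to have activated only one of two signaling pathways. After combined sorbitol and mating pheromone, it may simply be dead. Why this mixture kills is unresolved, but counting the casualties makes the pathways appear incompatible. Whenever treatment outstrips tolerance, analysis can turn damaged cells into a biological category.

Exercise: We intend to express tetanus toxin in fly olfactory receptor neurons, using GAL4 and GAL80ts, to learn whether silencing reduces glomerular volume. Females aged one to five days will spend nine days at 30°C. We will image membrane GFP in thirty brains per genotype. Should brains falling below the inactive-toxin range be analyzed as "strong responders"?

Solution: The cells being classified will have endured intense, extended treatment, so an extreme value may mark a casualty. Small glomeruli are the counterpart of red yeast. They would probably include the most injured axons, exaggerating the effect of silencing. Dead yeast can be excluded, but discarding damaged brains would select on the very anatomy under study, so prevention matters more.

Tetanus toxin can damage receptor axons, and younger flies and warmer induction increase the risk. Reduce the dose before planning any subgroups. Hold adults at 17°C for about eight days, then induce for about four at 27.5°C. Have a blinded observer score fragmentation, and confirm that projection neurons lose their odor responses. Then compare raw volumes across whole groups, with inactive-toxin flies on the same schedule.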